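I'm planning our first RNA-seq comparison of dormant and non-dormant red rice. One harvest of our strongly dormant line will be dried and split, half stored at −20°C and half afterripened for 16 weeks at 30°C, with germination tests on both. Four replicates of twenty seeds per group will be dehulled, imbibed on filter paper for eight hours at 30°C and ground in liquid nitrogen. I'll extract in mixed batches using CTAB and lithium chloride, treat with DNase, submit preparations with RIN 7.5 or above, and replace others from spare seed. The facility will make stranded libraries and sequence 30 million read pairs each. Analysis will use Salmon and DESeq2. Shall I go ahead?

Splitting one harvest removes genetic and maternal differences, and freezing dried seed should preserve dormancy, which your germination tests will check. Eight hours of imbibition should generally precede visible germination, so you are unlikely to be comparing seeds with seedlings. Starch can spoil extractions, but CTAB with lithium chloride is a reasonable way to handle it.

Your replacement rule assumes that a low RIN is an extraction accident. What if it belongs to the seed lot instead? Only one half spends sixteen weeks warm, and if that affects its RNA, every spare will be affected too.

You could not predict a large effect from such mild storage, but it has been found experimentally in red rice. Afterripened seed scores about two units below dormant seed despite germinating fully, and eight hours of imbibition does not close the gap. The evidence covers one genotype, but your 7.5 cutoff may well exclude the whole group however often you re-extract.

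Go ahead once the facility agrees to accept RINs near 6, with the same degradation-tolerant library preparation for both groups. Confirm the gap in a small side-by-side extraction, troubleshooting only if dormant values also fall, replicates are erratic or scores lie well below 6. Because RIN will track treatment, read expression differences with storage damage in mind.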